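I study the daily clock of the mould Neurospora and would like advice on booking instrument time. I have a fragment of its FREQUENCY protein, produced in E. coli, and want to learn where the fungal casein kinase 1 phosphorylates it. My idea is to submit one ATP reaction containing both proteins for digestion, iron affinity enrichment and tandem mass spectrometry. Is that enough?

Book at least six samples: three with kinase, and three with the same fragment batch and ATP alone. Digest, enrich and measure them identically, controls first. Bacterially produced protein can show phosphosites without your enzyme, and these surface erratically, so one control is insufficient. Compare peak areas across all runs, scaled to a standard spiked in before digestion. Accept a site only when it repeatedly rises above the controls, beyond their scatter. Experience varies between labs, from little background to roughly half the sites, so check what your own fragment gives.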